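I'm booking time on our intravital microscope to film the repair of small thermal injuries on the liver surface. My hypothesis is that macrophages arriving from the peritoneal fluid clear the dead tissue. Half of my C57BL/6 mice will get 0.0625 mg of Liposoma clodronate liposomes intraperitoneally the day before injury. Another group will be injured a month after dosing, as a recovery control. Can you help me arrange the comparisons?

The natural starting point is to confirm that peritoneal macrophages have disappeared and then compare the movies. However, your injection takes out most Kupffer cells within 24 hours, in the very organ you are filming. Slower clearance could reflect either loss.

Before imaging, set aside three or four mice for liposomes and a matching PBS group. Harvest liver, omentum and lavage one day later, and quantify all macrophages and the TIM4-positive subset in each.

Do the same at a month. Your recovery group will have a liver repopulated with TIM4-negative Kupffer cells, so it cannot stand in for untreated animals. Identify macrophages with F4/80 and read TIM4 in a separate channel, or you will overlook the replacements.

For a separate line of evidence, try giving 100,000–200,000 purified, labeled congenic cavity macrophages intraperitoneally on day eight, before injury, with time-matched depleted controls. Rescue would be suggestive rather than decisive, and you should search both the wound and the omentum for donors.

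Book the microscope, and analyze the clodronate arm as combined cavity and liver depletion.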